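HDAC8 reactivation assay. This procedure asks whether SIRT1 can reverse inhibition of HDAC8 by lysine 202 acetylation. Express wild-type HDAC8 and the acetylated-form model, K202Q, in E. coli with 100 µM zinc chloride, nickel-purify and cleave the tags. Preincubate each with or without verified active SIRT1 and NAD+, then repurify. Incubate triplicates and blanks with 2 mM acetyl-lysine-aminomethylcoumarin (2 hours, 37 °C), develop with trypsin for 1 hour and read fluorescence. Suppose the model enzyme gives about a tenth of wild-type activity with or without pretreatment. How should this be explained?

The tempting conclusion is that SIRT1 cannot reverse the inhibition, so work back to what it was offered during preincubation. SIRT1 removes an acetyl group from a lysine side chain. K202Q has glutamine there, with no acetyl group to remove and no way to become lysine. Verified SIRT1 activity, clean blanks and good triplicates cannot reveal this, and it is certain to apply.

Glutamine is also shorter than acetyl-lysine, so the tenfold loss might overstate or understate the effect of real acetylation. That limits how you interpret the low activity, but even a perfect functional mimic would remain unresponsive to SIRT1.

The unchanged activity is therefore expected whether or not SIRT1 can reactivate acetylated HDAC8. It shows only that the substitution impairs the enzyme. To test reversal, make HDAC8 with real acetyl-lysine at position 202 by amber suppression, using nicotinamide during expression to inhibit bacterial CobB and removing it afterwards. Treat with SIRT1 with and without NAD+, confirm acetyl loss by mass spectrometry, then repurify and assay. Keep K202Q as the non-reversible control, and include a SIRT1-only mock repurification to check for carryover.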